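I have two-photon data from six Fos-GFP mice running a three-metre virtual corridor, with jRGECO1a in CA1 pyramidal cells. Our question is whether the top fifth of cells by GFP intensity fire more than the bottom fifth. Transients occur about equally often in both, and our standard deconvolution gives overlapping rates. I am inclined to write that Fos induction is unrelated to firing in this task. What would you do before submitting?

You applied one deconvolution to cells sorted by Fos level, which assumes that their spikes are equally bright. In slices, induced CA1 cells produce smaller transients for the same spikes, while decay and intrinsic physiology stay similar. Your overlap therefore suggests greater or differently patterned firing in the top fifth. That is a working expectation from a narrow base of slice evidence, so I would calibrate.

Patch neighbouring induced and non-induced cells expressing jRGECO1a by your usual method, and image known spike trains, bursts included. Divide the induced cells' integrated ΔF/F per spike by that of the others to obtain g. If responses are near linear, your firing ratio is the top-to-bottom ratio of integrated ΔF/F per second divided by g, with uncertainty calculated across mice. Then test how many known spikes your deconvolution recovers per group at corridor noise levels.

Examine transient duration and integral too, as Fos-high events may be longer without being more frequent. If you submit uncalibrated, report similar inferred rates and explain why true Fos-high firing may be higher.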